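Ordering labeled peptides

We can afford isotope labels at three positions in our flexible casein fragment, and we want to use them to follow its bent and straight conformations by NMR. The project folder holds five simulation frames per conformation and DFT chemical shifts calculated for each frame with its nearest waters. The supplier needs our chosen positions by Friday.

These shifts come from frames that each freeze different water positions, adding scatter that can bury good labeling sites.

1. Delete the waters and recalculate in continuum solvent. Absolute amide proton shifts worsen, but constant offsets cancel between conformations.
2. Run SPARTA+ too, because cheap predictors can discriminate as well as DFT.
3. Divide every nucleus's difference between conformation means by its pooled standard deviation, since atom type predicts little. Label the best sites exceeding 3.29 in magnitude.
4. Compare scatter with and without waters before ordering, because other labs report mixed results.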